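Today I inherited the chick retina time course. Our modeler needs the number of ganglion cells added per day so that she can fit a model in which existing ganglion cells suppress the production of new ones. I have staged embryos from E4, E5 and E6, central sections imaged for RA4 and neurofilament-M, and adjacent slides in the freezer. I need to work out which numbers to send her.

The natural first move is to count neurofilament-M cells at each age and take differences. But precursors of every neuronal class switch it on temporarily, so I would be feeding other lineages into her production rate, possibly hiding the slowdown she wants to fit. RA4 labels those precursors too and misses most ganglion cell bodies by E6. Keeping only vitreal or migrating cells would still admit amacrine and horizontal precursors.

I will therefore stain the frozen slides for Islet1 and Prox1 and tally nuclei carrying only Islet1 across the retinal wall. I will keep the distance from the optic nerve head constant, group by stage and allow for tissue growth before taking differences.

The last time point needs choline acetyltransferase staining as well, so that I can subtract cholinergic amacrine cells, which would otherwise look like late ganglion cell production. At each age, I will check that Islet1 and AP2α stay separate.

She should know that these are marker-based estimates without lineage confirmation, and that my counting rule expires after E6.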